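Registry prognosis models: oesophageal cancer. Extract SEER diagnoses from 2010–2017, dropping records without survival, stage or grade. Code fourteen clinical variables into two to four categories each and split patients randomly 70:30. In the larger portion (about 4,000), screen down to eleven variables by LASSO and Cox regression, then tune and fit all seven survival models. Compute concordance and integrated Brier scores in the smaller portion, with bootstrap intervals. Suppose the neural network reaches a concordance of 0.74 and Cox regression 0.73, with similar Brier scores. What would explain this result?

I start with what the network has to work with: eleven variables, each with two to four levels. If these enter Cox regression as indicators, every level already gets its own coefficient, so there are no curves left to discover. The network can gain only through interactions or, if its design allows, effects that change over time. Both exist in oesophageal cancer, but they would have to reorder many pairs of patients to move concordance. Stage, metastasis and treatment probably settle most of that ordering additively.

Could the screening have favoured Cox? LASSO and Cox selection could discard a variable that matters only through an interaction. But just three of fourteen were dropped, and a strong clinical interaction with almost no main effect seems unlikely. Screening also stayed within the training portion, so it has not inflated the test scores.

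I also wonder about dropping incomplete records. That selects better-investigated patients and limits generalisation, but both models face the same patients, so I see little reason for it to hide a large advantage.

My reading is that both models have extracted nearly all the prognostic information in these coarse variables, and that this information is mostly additive on the log-hazard scale. The similar Brier scores agree. With about 1,700 test patients, each concordance is uncertain by roughly 0.01 to 0.02. A paired bootstrap could show the gap to be real, but it would still be of little practical value. I would keep Cox, and look for improvement in richer inputs such as performance status, comorbidity and treatment response.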